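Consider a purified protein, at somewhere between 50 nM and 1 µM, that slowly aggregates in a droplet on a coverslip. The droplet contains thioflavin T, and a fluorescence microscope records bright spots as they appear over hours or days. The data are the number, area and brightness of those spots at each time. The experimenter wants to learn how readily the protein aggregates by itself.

A spot is counted only if a particle both forms and is detected. At a given time, therefore,

observed count = N(g) × p(s),

where N is the number formed at dye concentration g during growth, and p is the fraction detected at dye concentration s during imaging. The goal is N(0).

In live imaging, g equals s. Adding dye may raise p while lowering N, so choosing the brightest picture can bias the answer. For dilute full-length p53, 10 µM can lower N, whereas 1 µM shows particles without significantly changing it. Nothing in the equation requires excess dye over protein.

To isolate N, vary g and fix s. Grow the most dilute measurably aggregating sample in 0, 0.5, 1, 5 and 10 µM dye, then adjust all to 10 µM and image promptly. For similar particles, p cancels, and each count divided by the control's estimates N(g)/N(0).

Select the lowest g that permits live detection with a ratio near one and matching areas and intensities. Try 1 µM first, but retest each system, since that value comes from one protein.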